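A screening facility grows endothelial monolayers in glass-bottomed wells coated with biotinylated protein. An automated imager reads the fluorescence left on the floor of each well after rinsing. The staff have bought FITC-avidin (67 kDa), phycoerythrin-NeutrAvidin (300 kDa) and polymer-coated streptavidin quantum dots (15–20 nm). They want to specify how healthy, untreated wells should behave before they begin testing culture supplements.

**1. The usual specification would require permeability to fall as probe size rises, but this could reject healthy wells. Why?**

Size predicts the order only among probes using the same route. Both proteins pass between cells, so avidin should outrun the larger conjugate. The dots appear to go through the cells, avoiding the junctional sieve and using much more of the surface. Their apparent permeability can be about four times that of avidin and over ten times that of the conjugate. The staff should therefore base their junctional specification on the proteins and report the dots separately.

**2. How should they determine each probe's rate and route?**

In cell-free wells, they should verify that signal is proportional to concentration and that the coating can bind far more probe than will reach it. They then add about 0.1 µM probe in 1% albumin to the monolayers and record I₀. This must represent all the probe in the liquid above the imaged area, so a thin optical section needs calibration.

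Every two minutes for about twenty minutes, they rinse briefly, image the captured signal, I, and restore the probe. Capture is cumulative, so the slope gives the flux, and P = (dI/dt)(V/A)/I₀. For a flat well with cells only on its floor, V/A is the liquid depth.

Last, they add 10 nM platelet-activating factor to expose protein leak sites and overlay the deposits on cell outlines and nuclei. Lines and corner spots indicate junctions. Diffuse fluorescence that spares nuclei suggests a transcellular path.

**3. What must be checked before they trust the dot value?**

Dots lodged in thin cytoplasm can mimic dots beneath it, so the value remains apparent until cell removal or biotin-free wells confirm capture. Lectin staining is also needed, because loss of the glycocalyx may raise dot permeability severalfold while avidin barely changes. Finally, the expected ratios rest on one dot formulation and one cell type grown under flow. The facility should set numerical limits from its own untreated wells.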